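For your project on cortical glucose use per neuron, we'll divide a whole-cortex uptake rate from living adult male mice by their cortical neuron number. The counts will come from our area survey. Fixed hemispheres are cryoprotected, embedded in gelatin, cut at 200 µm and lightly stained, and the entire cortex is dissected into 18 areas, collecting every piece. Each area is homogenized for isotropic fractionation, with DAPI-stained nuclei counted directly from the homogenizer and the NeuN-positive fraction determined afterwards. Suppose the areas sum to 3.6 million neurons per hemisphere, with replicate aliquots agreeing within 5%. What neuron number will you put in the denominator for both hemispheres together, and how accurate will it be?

Doubling gives us 7.2 million neurons, and any left-right difference should be small. But the 5% agreement only tells us that we can sample a suspension reproducibly. Neurons lost or made unrecognizable before that step are missing from every aliquot alike.

We collect every piece, so errors in the boundaries between areas cancel in the sum. Shrinkage does not change cell number, and counting directly from the homogenizer avoids losses in centrifugation. Cutting at 200 µm damages nuclei at the faces, but with nuclei about 10 µm across, only around 5% are intersected. Less easily bounded is recovery from 18 small, embedded, stained samples. Nuclei can remain trapped in gelatin, stick to glass or break during grinding, and processing may weaken NeuN labeling. All of these push our count down, and nothing in the survey measures them.

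We can check the scale against approximate remembered values. A mouse hemisphere has around 55 to 60 cubic millimeters of cortex at roughly 90,000 neurons per cubic millimeter, giving about 5 million. As we recall, fractionation of intact cortex gives nearer 7 million when the hippocampus is included. These figures depend on boundaries and method, but both exceed 3.6 million. If the true bilateral number is 10 million, our survey is 28% low and we overstate glucose use per neuron by about 39%. Because uptake is measured in living animals, it suffers no matching loss that would cancel this.

There is thus a serious risk that 7.2 million is an undercount, and we should not adopt it with a 5% error bar. We will use about 10 million for planning, uncertain by perhaps 30% and resting on recalled values. The final denominator will come from fractionating unsectioned, unembedded cortices of matched males, dissected to the boundaries used for uptake, with uncertainty estimated across animals.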